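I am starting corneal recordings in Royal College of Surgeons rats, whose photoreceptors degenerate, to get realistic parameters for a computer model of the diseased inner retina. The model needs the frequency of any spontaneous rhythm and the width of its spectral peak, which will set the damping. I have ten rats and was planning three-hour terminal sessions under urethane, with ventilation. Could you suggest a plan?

Switch to ketamine/xylazine at approved rat doses, with scheduled supplements and no benzodiazepines. In rd1 mice, urethane slows the retinal rhythm and makes its peak several times narrower, whereas ketamine/xylazine gives frequencies resembling those of isolated retina. Fitting urethane data could therefore leave your model too slow and too weakly damped. Fit log power with an aperiodic background plus a Gaussian, using its mean for frequency and 2.355 standard deviations for width. The mouse evidence is thin and rats may differ, so check your frequency against isolated retinas from the same colony.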